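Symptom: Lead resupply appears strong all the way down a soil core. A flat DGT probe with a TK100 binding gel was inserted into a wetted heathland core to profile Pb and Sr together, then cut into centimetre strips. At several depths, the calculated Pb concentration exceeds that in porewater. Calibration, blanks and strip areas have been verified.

Likely cause: In a probe, as in a piston sampler, TK100 trades protons for cations. The acid can release sorbed Pb, which looks like natural resupply. Readings may be about three to ten times those from Chelex, with weakly buffered horizons most at risk.

Remedy: Profile a matching core with Chelex under identical conditions. At each depth, judge resupply from R = Chelex DGT concentration/porewater concentration. Treat the TK100 ratios as upper bounds, even those below 1, and apply no blanket correction. Keep TK100 for Sr and isotope ratios.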